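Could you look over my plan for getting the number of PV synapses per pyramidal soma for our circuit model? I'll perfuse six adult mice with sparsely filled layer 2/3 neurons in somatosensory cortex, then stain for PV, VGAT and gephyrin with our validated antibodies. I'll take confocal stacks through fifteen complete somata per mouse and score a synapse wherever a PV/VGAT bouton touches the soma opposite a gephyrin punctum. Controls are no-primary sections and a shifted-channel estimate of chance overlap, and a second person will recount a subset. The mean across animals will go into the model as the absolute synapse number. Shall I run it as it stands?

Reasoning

What must happen for a real synapse to enter this count? It must be labelled in three channels, resolved from its neighbours and assigned to the right cell. I'll take false additions first. Could a bouton touch your soma but contact something else? Yes, but requiring gephyrin on the somatic side reduces that, and the shifted channel estimates chance overlap. Is the sampling too thin? No, six mice with fifteen somata each should give a stable mean.

What about real synapses that drop out? Validated antibodies make me comfortable about specificity. They don't guarantee detection of every contact. Complete somata lie some way into the section, where labelling can weaken. Fixation can mask gephyrin, and some terminals hold little PV. Needing all three signals compounds those losses.

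Does each surviving spot equal one synapse? Not necessarily. Confocal resolution along the optical axis is about 0.6 µm or worse. Contacts on the top and bottom of the soma are therefore hard to score. Neighbouring basket boutons can merge, and one bouton can carry more than one synaptic junction. Your rule would tend to count these once.

Would the controls expose any of this? No-primary sections and shifted channels test only for false positives. A second counter sees the same images and misses the same contacts. The result could be very reproducible and still be low. That would matter little in a comparison between groups, but your model takes the number literally.

I would keep the imaging but not enter its mean uncorrected. I think an undercount is likely, though I can't tell its size from these details. Calibrate it on a few of the scored somata with correlated volume electron microscopy, counting the junctions made by PV-identified boutons. If that is out of reach, treat the mean as a probable lower bound and test the model at higher values.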